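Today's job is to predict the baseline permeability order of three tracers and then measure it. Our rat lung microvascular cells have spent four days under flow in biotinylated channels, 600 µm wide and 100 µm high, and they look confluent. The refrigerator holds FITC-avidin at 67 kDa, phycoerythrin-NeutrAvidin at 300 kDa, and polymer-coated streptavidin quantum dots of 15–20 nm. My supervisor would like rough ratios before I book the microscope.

I need a route for each tracer before size can tell me anything. Both proteins use junctions, so the smaller should be faster. The dots seem to travel through the cells themselves and escape that sieve. My prediction is therefore dots first, at roughly four times avidin, and the large protein last, at about a third of avidin. Putting the dots last could make me wrong more than tenfold. The evidence behind these ratios is narrow, so I will test them.

After checking linear fluorescence and spare binding capacity without cells, I will perfuse 0.1 µM tracer in 1% albumin and record luminal intensity I₀. Every two minutes for twenty minutes, I will flush and read captured intensity I in that segment. Then P = (dI/dt)(V/A)/I₀, with V/A = ab/[2(a+b)], or 0.0043 cm for our width and height.

Finally, I will reveal junctional leak sites with 10 nM platelet-activating factor and overlay deposits on cell outlines. The dot value stays "apparent" until a biotin-free control distinguishes capture from cellular retention.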